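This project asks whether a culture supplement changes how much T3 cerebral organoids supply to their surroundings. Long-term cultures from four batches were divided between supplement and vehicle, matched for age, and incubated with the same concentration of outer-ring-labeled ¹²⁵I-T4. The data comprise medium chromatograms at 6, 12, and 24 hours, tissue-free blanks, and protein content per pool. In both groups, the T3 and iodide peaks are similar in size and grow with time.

**Choice of readout.** We will analyze the medium measurements as collected. Medium can misrepresent deiodinase-2 when new T3 stays inside cells or is degraded, a concern in young, precursor-rich organoids that is resolved by assaying sonicates. Here, T3 accumulates outside the tissue in step with iodide, showing that it survives and is exported. No additional assay is needed.

**Calculation.** Release will be calculated as 2 × blank-corrected fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). Doubling accounts for conversions in which the label leaves as iodide. We will use the latest sampling time at which accumulation remains linear and T4 consumption is below 20% in both groups.

**Comparison.** Pools will be averaged to give one value per treatment per batch. We will report the mean within-batch difference between supplement and vehicle, with its 95% confidence interval.

**Interpretation.** The outcome reflects uptake, conversion, and export together, which suits a question about hormone supply. We will not extend the findings to younger cultures.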